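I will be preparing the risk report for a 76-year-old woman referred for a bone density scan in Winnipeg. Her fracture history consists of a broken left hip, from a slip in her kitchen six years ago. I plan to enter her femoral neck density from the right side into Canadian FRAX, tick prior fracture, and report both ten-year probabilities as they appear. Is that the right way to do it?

FRAX records previous fractures as a simple yes or no, whatever their site or number. That is probably why it underestimates risk in some Manitoba referral patients whose fractures are more than two years old. After a clinical vertebral fracture or at least two fractures, their major osteoporotic probability needs multiplying by 1.3. After at least two fractures, their hip probability also needs multiplying by 1.7.

Your patient has had one fracture, and it was of the hip. An old hip fracture brings no clear excess over the FRAX prediction for either outcome, although a modest excess of hip fractures remains possible. Serious as her injury was, it earns no multiplier. In particular, the 1.7 applies to the chance of a future hip fracture in someone with multiple past fractures, which she does not have.

Guidelines often class anyone with a hip fracture as high risk whatever the score, so state her history prominently. Then go ahead as planned and report both probabilities unchanged.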